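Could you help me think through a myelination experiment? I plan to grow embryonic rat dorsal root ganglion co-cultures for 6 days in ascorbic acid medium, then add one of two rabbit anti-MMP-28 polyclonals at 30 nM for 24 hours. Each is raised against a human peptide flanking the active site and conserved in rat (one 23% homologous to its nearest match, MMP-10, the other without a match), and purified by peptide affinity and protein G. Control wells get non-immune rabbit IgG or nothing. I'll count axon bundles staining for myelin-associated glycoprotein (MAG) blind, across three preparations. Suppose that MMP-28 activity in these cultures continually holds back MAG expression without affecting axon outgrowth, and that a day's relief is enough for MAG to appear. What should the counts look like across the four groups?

Let's start with what separates the wells. Non-immune IgG against no addition tests the effect of adding rabbit antibody. Each specific antibody against that IgG tests MMP-28 binding, plus anything else that differs between the preparations.

One such difference could be binding to other metalloproteinases, which the control IgG would not cancel. To mislead us, though, both antibodies would have to inhibit another enzyme that also restrains MAG. One peptide has only 23% homology to its nearest match, the other has no match, and both antibodies are affinity purified. Shared cross-inhibition is therefore unlikely. Conservation of the peptides in rat also removes the obvious species concern.

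Next we can ask whether the stocks differ in preservative or elution buffer. At 30 nM we are adding only about 4.5 μg/ml IgG, a dilution of roughly 200-fold from a 1 mg/ml stock. Ordinary buffer differences should be negligible, and azide-free stocks in the same buffer take care of the rest.

Finally, binding a peptide does not guarantee blocking the folded enzyme. Here the epitopes flank the active site, where a bulky IgG is well placed to obstruct protein substrates, and 30 nM is probably a good excess over secreted MMP-28. Incomplete blocking could make one antibody weaker than the other. We would need an activity assay to interpret a flat result, but it isn't the outcome to expect.

Under your supposition, both anti-MMP-28 groups should show more MAG-positive bundles, while non-immune IgG and untreated wells should sit together at a lower level. The two increases need not be equal, and their size can't be predicted from these details. With outgrowth unchanged, we would read this as a larger share of existing bundles acquiring MAG, an early step in myelination.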